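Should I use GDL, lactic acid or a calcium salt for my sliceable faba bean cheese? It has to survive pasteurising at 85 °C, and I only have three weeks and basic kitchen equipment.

Use calcium sulfate, sold as food-grade gypsum, and press the curd like firm tofu. It is forgiving, needs no special equipment, and gives a block that won't melt at 85 °C.

Soak dehulled beans overnight, blend with about six times their dry weight of water, and strain. Let the milk stand in the fridge for a few hours and pour it off the settled starch, which would otherwise thicken it and hinder draining. Simmer for ten minutes, cool to about 80 °C, and briefly stir in 3 to 4 g of gypsum per litre, slurried in a little water. Leave it covered for 20 minutes, ladle into a cloth-lined mould, and press under 2 to 3 kg for an hour. Milky whey means you need more coagulant or heat, while chalky curd means too much gypsum. Add about 1.5% salt to the drained curd before pressing, since salt in the milk interferes with setting.

GDL is the better choice if you are starting from isolate or want a smooth, tangy block set in its container. Try 12 to 15% protein, heated and cooled first, with 1% GDL, then set it at 85 °C. It tends to be more brittle. Lactic acid alone acts so quickly that the curd is usually grainy, so I would keep it for flavour, in a light marinade after pressing.

In week one, compare 2, 3 and 4 g of gypsum per litre. Use week two for salt, fat and flavour, and week three to repeat the winner. Pasteurise every trial in a sealed bag, timing from when the centre reaches temperature, and judge slicing after a night's chilling. If it weeps, press longer. If it crumbles, blend the curd with 2 to 3% potato starch and let pasteurisation set it in a mould.

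Pasteurising won't kill spores in this low-acid product, so cool it quickly, keep it at 4 °C or below and eat it within five days. Label it clearly, as faba is unsafe for people with G6PD deficiency.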